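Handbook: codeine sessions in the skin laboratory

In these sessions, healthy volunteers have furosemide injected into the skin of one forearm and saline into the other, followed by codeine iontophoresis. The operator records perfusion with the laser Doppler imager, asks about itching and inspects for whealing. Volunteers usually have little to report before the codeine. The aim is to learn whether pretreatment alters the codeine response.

Skin can flare substantially on a perfusion image while neither itching nor whealing. Allow about 3 cm² for 100 µl of saline, and another 3–4 cm² when that volume contains 1 mg furosemide. Comparing only the codeine scans mixes this doubling into the answer.

1. Run both injections without codeine on opposite arms, because their own flares must be known first. Where possible, add a 0.1 mg dose to check dose dependence.
2. Scan about 25 cm² beforehand and once a minute for ten minutes, to capture spread and timing.
3. Count contiguous pixels around the puncture exceeding that site's baseline mean plus two standard deviations, then multiply by pixel area. Separate thresholds allow for differences in resting flow.
4. At matched times, subtract each volunteer's drug-minus-saline difference without codeine from the difference with codeine. This estimates the interaction, though only approximately, as overlapping flares may not add.
5. Avoid assigning a mechanism, because saline does not match the drug's alkalinity.

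Findings vary between laboratories, so confirm these rough sizes on our imager before booking a full series.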